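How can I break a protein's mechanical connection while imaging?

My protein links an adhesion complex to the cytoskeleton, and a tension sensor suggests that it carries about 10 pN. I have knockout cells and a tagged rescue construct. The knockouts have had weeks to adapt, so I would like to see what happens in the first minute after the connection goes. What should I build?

Split it at a site that tolerates insertions, making N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment. This noncovalent pair holds loads like yours for minutes in darkness and opens under weak blue light. A covalent PhoCl or PhoCl2c insert looks safer, but it may not release promptly under tension, even with hundreds of times more intense light.

Use AsLOV2 V416L. Links reform between pulses, and its slow rebinding makes disruption most reliable. Avoid fast-rebinding I427T.

Check that the chains rescue your knockout together in darkness and that neither does alone. Image at 514 and 561 nm, because 488 nm activates the switch. Apply repeated 458 nm pulses, starting near 3 mW/cm² with four scan iterations, and watch for the colors to separate. An identically lit, light-insensitive control (C450A, L514K, G528A, L531E and N538E combined) should not respond.

If little happens, try shorter pulse intervals, another split site and external stress before calling the link dispensable. Experience is limited to talin and desmoplakin in culture, so those checks matter for your protein.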